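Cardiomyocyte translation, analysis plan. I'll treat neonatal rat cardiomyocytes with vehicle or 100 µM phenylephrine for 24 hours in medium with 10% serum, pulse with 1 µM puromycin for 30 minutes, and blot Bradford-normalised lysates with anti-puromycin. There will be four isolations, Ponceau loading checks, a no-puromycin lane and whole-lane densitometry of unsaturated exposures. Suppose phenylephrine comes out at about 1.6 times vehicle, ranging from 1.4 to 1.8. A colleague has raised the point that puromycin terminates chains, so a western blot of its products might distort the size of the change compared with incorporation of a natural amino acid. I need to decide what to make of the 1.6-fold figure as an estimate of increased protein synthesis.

Your colleague's point is best tested by following the puromycin. It enters the cell, competes with aminoacyl-tRNA and ends up as a single tag on a released chain. The signal therefore counts capture events, whereas a natural amino acid counts residues added. At low occupancy, both rise with the amount of ongoing elongation. Heavy dosing could strip ribosomes and break that relationship, but 1 µM for 30 minutes is a mild pulse that leaves most translation running. Phenylephrine would have to change uptake or capture probability by tens of percent to account for your result, and there is no particular reason to expect that.

The tagged chains can then be degraded, stay in a discarded pellet, run off the gel or transfer poorly. You certainly lose some, especially the shortest, but any fraction lost equally from both groups cancels in the ratio. To create a 1.6-fold difference from nothing, recovery would have to be 60% better after phenylephrine. Modest changes in proteolysis or chain length are plausible, but a shift that large is unlikely with a short pulse and identical handling. Your no-puromycin lane, unsaturated exposures and whole-lane measurement address the main detection problems.

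Finally, the signal is divided by the protein loaded. Phenylephrine-treated cells may contain more protein after 24 hours, so equal loading expresses synthesis relative to existing protein. If protein per cell rose by 20%, for example, the increase per cell would be about 1.9-fold. That changes the units of the claim without undermining it.

I would take 1.6-fold as a reasonable estimate of increased global protein synthesis per unit protein in these cultures at 24 hours. Report it as relative puromycin incorporation, with the 1.4 to 1.8 range across four isolations. A labelled amino acid would probably give a similar increase, though not necessarily the identical figure, and you do not need that experiment to support this conclusion.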